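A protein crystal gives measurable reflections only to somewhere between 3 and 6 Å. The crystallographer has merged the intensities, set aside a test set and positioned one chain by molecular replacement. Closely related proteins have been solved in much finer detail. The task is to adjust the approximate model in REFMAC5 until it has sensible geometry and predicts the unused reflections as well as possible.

The number of reflections falls with the cube of the resolution spacing, so 4 Å data contain about an eighth as many as 2 Å data. Prior knowledge must therefore supply much of the geometry.

Homologues with at least 75% identity and coverage provide it as interatomic distances. Apply these through ProSMART for 40 cycles, without jelly-body restraints, setting EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.

Those distances describe another crystal, so they must then be released. Jelly-body restraints merely damp changes in current distances, allowing gradual movement towards the data. Hence follow with a separate run of 20 jelly-body cycles at sigma 0.01.

Resolution does not predict the best balance between data and geometry, so retain automatic weighting.

The same logic would seem to favour riding hydrogens, which contribute steric information without parameters. Here the argument fails: in practice they usually increase R free by roughly half a percentage point. Therefore set MAKE HYDROGEN NO. This last rule is empirical and may not extend to other software or versions, so test it by refining both ways.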